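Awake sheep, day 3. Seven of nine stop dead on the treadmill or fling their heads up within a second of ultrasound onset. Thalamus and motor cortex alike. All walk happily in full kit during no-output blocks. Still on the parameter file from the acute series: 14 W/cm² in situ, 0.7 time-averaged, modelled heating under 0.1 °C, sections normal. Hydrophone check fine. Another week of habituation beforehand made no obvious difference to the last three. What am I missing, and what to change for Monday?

Your acute intensity is most likely too high for awake sheep. Low average power, negligible heating and normal sections don't establish tolerance. The mechanism is uncertain: they may feel it in the scalp, which takes the unattenuated beam, or hear the pulses through bone.

For Monday, titrate each sheep standing, belt stopped. Give about ten seconds at 5 W/cm² in situ, lowering and retesting until she stays undisturbed. Expect most to settle near there, and occasionally one near 1.5. Record each level, match it in off-target controls, and resume walking. Randomize on-target, off-target and sham sessions, and score the video blind.

Suppression can survive at that dose, but confirm it with bilateral EMG, comparing rectified amplitude in 30-second segments with baseline. Look for a reversible contralateral drop of a few percent, absent in controls, even if gait looks unchanged.

If no tolerated dose works, try roughly 5 ms raised-cosine ramps on every pulse to soften audible clicks. If your pulses are too short, try 20 ms at 2.5 Hz. Check the envelope on the hydrophone, recalculate the dose, confirm your protocol covers it, and recheck tolerance and efficacy.

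If they still react, reclip, recouple, and compare with and without vet-approved topical anesthetic. If numbing helps, use a wider aperture. If it doesn't, add masking matched to the pulse rate.

The fallback is to sonicate at rest with a protocol that has lasting effects and test gait afterwards. I wouldn't spend another week on habituation.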